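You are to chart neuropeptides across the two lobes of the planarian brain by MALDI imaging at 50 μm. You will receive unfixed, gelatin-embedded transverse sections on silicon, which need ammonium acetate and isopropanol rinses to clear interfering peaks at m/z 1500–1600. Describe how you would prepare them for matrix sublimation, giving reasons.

Model answer: Rinsing leaves a fragile, porous sample full of liquid that must be removed without rearranging it. If the liquid evaporates, surface tension stresses the pores, whether it leaves quickly or slowly. This probably accounts for planarian sections cracking under both nitrogen and desiccation. A split lobe would give a misleading map even at 50 μm, and could suggest a false asymmetry.

I would therefore use supercritical CO₂ drying, in which no meniscus forms. After 10 s in ice-cold 150 mM ammonium acetate and 30 s in isopropanol, the wet section goes straight under isopropanol in a critical point dryer. I would fill with liquid CO₂, purge for 4 min, hold above 1200 psi and 31 °C for 4 min, and vent slowly while warm. This minimizes cracking and preserves localized neuropeptide signals, which I would verify against the ganglia in nuclear-stained sections.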